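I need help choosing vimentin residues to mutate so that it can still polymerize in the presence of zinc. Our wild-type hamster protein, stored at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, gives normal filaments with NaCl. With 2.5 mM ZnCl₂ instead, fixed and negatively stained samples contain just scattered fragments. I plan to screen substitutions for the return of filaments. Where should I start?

Check whether there is a defect to rescue. Zinc can drive wild-type vimentin into thick bundles that grids miss, probably through poor adsorption or washing losses. Mix 5 µL of your protein with 5 µL of 5 mM ZnCl₂ right on a slide. Cover it, keep it wet for 15 minutes at room temperature, and inspect wide fields by differential interference contrast without washing. Include controls lacking zinc or protein. If fibres form only with both, redesign the screen around changes in bundling on slides, reserving electron microscopy for each mutant's NaCl filaments.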